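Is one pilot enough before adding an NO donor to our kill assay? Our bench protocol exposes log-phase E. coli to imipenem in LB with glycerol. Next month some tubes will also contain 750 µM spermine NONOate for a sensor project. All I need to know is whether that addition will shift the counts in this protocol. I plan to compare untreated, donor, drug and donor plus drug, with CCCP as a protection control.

Best answer: Yes, that design will do. LB misleads when people take a negative there to mean that NO cannot protect their strain. In the E. coli and Salmonella strains where this is known, your dose does little in rich broth but lets most cells survive imipenem in minimal glucose medium. You are asking only about counts in your LB protocol, however, so a second medium would not change your answer. Confirm that imipenem kills, CCCP protects and the donor delivers NO, then use the LB result and label it as such.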